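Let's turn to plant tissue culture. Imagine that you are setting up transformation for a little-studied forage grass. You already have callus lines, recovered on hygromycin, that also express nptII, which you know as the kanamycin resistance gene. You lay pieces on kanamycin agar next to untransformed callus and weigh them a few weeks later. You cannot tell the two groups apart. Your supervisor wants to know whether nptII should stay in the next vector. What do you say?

Say that you have tested only one drug on one medium. The enzyme also inactivates G418 and paromomycin, and these often select better in grasses, many of which tolerate kanamycin naturally. So give each relative its own closely spaced dose series, with both kinds of callus side by side, and repeat it in liquid culture, where sensitivity can differ. You want a dose that stops the untransformed tissue while the marked tissue keeps growing. Then confirm that it recovers real, newly transformed cells. Until you have tried those alternatives, you have no grounds for dropping the gene.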